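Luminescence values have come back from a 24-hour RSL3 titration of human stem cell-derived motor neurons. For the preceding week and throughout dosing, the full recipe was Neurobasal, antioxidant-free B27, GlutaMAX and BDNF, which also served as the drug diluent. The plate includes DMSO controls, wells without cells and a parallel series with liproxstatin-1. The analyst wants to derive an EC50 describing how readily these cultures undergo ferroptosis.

Begin with what produces the light. A well holding N living cells gives L = b + kN, where b is background and k is the signal per cell, assumed roughly constant. Cell-free wells estimate b, and DMSO wells give L₀ = b + kN₀. Subtracting and dividing yields N/N₀ = (L − b) / (L₀ − b).

Next ask whether an additive is holding N up. That concern arises when a thiol such as β-mercaptoethanol stays in the treatment medium, because it can shield neurons from RSL3 even when the B27 lacks antioxidants. Findings on this vary, and a recipe containing it warrants a side-by-side omission test. Reading through the present recipe turns up no such supplement. The diluent is the same, and a week of feeding makes earlier carryover negligible. There is nothing to omit and no need for another medium arm.

Therefore fit the usual curve. For a response running from full survival to none, N/N₀ = 1 / [1 + (dose/EC50)^h], where h sets the steepness. Check that liproxstatin-1 restores survival, then report the fitted EC50 as the sensitivity of these cultures.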